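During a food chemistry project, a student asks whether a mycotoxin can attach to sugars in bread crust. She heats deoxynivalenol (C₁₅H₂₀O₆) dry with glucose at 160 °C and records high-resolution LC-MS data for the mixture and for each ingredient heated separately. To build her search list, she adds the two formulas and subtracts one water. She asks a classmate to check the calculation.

A hasty correction that also subtracted CO₂ would put her target about 44 Da too low.

**When is that subtraction needed?** It applies to citrinin, a carboxylic acid whose conjugates appear mostly decarboxylated after heating with glucose or starch.

**Does it apply here?** It does not, because deoxynivalenol has no carboxyl group to lose. Her usual condensation calculation stands.

**What should she search for?** She should extract C₂₁H₃₀O₁₁, for example [M+Na]⁺ 481.168, within 5 ppm, reject peaks shared with either control, and check the remaining candidates for toxin-derived fragments.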